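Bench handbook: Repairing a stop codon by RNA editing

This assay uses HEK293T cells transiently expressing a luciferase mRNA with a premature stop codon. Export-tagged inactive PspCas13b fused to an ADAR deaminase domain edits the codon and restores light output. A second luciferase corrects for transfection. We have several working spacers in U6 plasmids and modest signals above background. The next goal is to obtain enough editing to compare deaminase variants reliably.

Light appears when editor and guide meet the mRNA and repair it, so the signal depends on how much guide reaches the cytoplasm. U6 guides remain mostly nuclear, even when Cas13b carries an export tag. Changing to a U1 cassette gives capped, exported guides and can raise reporter editing roughly threefold. Make this change first.

1. Clone about 400 bp of the human U1 snRNA promoter, which supplies the capped transcript.
2. Make the first transcribed nucleotide adenosine. Guanosine works less well, and pyrimidines scatter initiation.
3. Substitute the guide for the entire snRNA body. Omit stem-loop 4 and the Sm site, because the Sm site sends RNA back into the nucleus.
4. Place a 30-nucleotide spacer before the direct repeat. Existing spacers transfer, but 50-nucleotide versions tend to do worse. For CasRx, use 23 nucleotides after the repeat.
5. Add the native U1 downstream region, about ten nucleotides, followed by the 3′ box. This directs end processing and replaces a polymerase III terminator or polyadenylation signal. A few extra 3′ nucleotides appear harmless.
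6. Keep the export-tagged editor, without nuclear localisation signals, so that it occupies the same compartment. CasRx does better untagged.
7. Measure your gain with identical spacers under U1 and U6, giving each promoter its own non-targeting control to account for background.
8. Check localisation by RNA FISH with Cas13 co-expressed. Unbound U1 guides appear unstable and may stain faintly. Direct localisation evidence is limited to CasRx, so this check is worthwhile.
9. If you adapt the system to block translation, validate spacers with active Cas13 first, then aim the inactive protein at the start codon. Cleavage alone does not guarantee blocking.

Keep U6 and nuclear Cas13 for nuclear work such as splicing. Support for U1 comes mainly from transiently transfected reporters in human lines, and viral delivery and animal use are untested.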